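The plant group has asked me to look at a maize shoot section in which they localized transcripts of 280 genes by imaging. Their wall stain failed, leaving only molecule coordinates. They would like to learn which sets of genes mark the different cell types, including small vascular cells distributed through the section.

A cell type's genes vary together detectably only where enough transcripts are counted. Cell-sized bins may therefore give me single-gene components, whereas independent component analysis can unmix larger bins into full signatures. I will run it on normalized counts at widths from 10 to 90 µm, counting each component's genes with loadings at least three standard deviations from its mean. I will pick a width safely above where single-gene components multiply, while keeping veins distinguishable. My guess of 40 µm comes from animal tissue, so this sweep must decide.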